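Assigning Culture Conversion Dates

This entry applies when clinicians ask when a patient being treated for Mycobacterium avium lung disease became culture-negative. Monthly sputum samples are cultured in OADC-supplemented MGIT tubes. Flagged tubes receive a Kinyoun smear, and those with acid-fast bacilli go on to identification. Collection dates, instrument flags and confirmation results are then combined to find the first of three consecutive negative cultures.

A false-negative confirmation can make conversion appear too early. Broth smears fixed only with heat lose many bacilli during staining, so secure the smears before assigning dates.

1. Verify that enrichment was added. It provides roughly 0.5% albumin, which retention requires.
2. Under appropriate containment, distribute 30–50 µL within a 1 cm circle to obtain a thin layer. Dry it fully, then heat it for 2 hours at 65°C.
3. Apply UV-C to the uncovered, upward-facing smear. Allow 10 minutes in a crosslinker at about 3.5 mW/cm² (2.1 J/cm²), or a minimum of 4 hours under the germicidal lamp in a closed cabinet. This is the decisive step, because it converts the albumin into an effective adhesive.
4. Stain alongside uninoculated medium. The film holds extra dye and debris, and its false-positive rate has not been established. Handle slides as viable, since fixation does not guarantee killing.
5. Qualify each lamp before routine use, because output varies. Expose triplicate smears of one culture for several durations, each beside a control under dark paper. Count coded slides over 100 fields at 1,000×, since haze can persist without cells. Use the shortest duration that preserves numerous well-stained bacilli.
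6. Validate sparse cultures separately. UV can diminish acid-fastness, and heavy growth may hide that loss.
7. Hold flagged, smear-negative tubes as unresolved until reincubation, subculture or molecular testing settles them. Review earlier negatives that rested on heat-only smears, and remake those slides if the broth survives, because the bacilli may simply have rinsed off.
8. Report the collection date of the first of three consecutive, resolved negative monthly cultures. If an unresolved tube could change that date, mark it as provisional, because clinicians use it to set the length of treatment.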